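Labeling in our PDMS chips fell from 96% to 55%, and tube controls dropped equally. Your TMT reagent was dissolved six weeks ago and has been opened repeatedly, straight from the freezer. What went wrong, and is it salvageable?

The TMT has almost certainly hydrolyzed, because opening it cold lets moisture condense inside. The equal drop in tubes clears the chips. Replace the stock, but keep the samples, which can often be rescued.

1. Label a standard digest with old and fresh reagent. If both fail, remake the amine-free buffer at pH 8.5 and use new anhydrous acetonitrile.
2. Desalt unpooled samples to remove quencher, then relabel for an hour with the same channel's fresh tag at your usual ratio. Confirm efficiency before pooling.
3. Repeat pooled samples if possible, since relabeling cannot restore channel identity. Otherwise, treat results from fully labeled peptides as provisional.

In future, warm vials to room temperature before opening, and store dried single-use aliquots with desiccant at −80 °C.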